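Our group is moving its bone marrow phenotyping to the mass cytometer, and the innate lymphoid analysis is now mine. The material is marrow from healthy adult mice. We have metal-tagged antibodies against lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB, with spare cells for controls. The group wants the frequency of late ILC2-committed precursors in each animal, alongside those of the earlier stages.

I should define the late precursors as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ and leave α4β7 unrestricted. Metal tags don't change the biology. The cells turn α4β7 down as they turn IL17RB up, so starting from α4β7⁺ events, even just as input for clustering, would remove most of this stage. They keep IL18Rα until after ST2 appears, so I can't use its absence as a sign of commitment either.

My working order will be as follows.

1. I'll normalize the files, remove beads and retain live, DNA-positive singlets.
2. I'll exclude events bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
3. I'll keep CD127⁺ CD135⁻ cells, recording α4β7 and CD25 for inspection only.
4. I'll select ST2⁻ IL18Rα⁺ cells. Substituting CD25 for ST2 would fail to flag about 5% of ILC2s.
5. I'll plot PD-1 against IL17RB. Cells with PD-1 alone are uncommitted ILC progenitors (ILCPs), those with both are early committed precursors, and those with IL17RB alone are late precursors. I'll divide each count by that animal's live singlet count.

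Metal-minus-one controls will guide the cutoffs. ILCPs provide positive references for PD-1 and IL18Rα, while ILC2s do so for ST2 and IL17RB.

An overlay should show high α4β7 on ILCPs and low levels on late precursors. I'll backgate before accepting any extra restriction. A separate aliquot should confirm that the targets lack T-bet and RORγt. GATA3 can't settle the stage, since it is already high in ILCPs and dips somewhat in late precursors.

The instrument destroys the cells, so testing their potential needs a parallel fluorescence sort. After five days on OP9-DL1 with 20 ng/ml IL-7 and 50 ng/ml SCF, most progeny should be CD25⁺ ICOS-high ILC2s. That check is worthwhile because the evidence for this sequence is still narrow, though only clonal assays could establish commitment cell by cell.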